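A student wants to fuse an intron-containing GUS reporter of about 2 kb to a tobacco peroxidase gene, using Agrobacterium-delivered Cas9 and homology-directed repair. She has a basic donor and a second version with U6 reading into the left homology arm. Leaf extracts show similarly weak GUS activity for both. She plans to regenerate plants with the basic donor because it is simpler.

**How do such similar readings arise?**

GUS activity reports in-frame insertion, so similar readings suggest that U6 adds little in this position and orientation. They say nothing about the opposite end, where the same promoter can give a severalfold gain. Nor do they show that the insert is too long for U6, because a partial transcript may suffice to open the donor.

**What should she do before regenerating plants?**

She should add a matched donor with U6 outside the right arm, pointing back toward the insert. All three modules need flanking guide sites for release. Keeping nuclease and guides constant, she should measure activity two days after infiltration, divide by the basic donor's value, and choose the best across at least three independent experiments. Settling for the basic donor now risks months of culture without one knock-in.

**Would a gain prove that transcription helps?**

No, that requires an inactive-promoter control. The mechanism remains unproven, and too little is known to assume that the same end wins at every locus.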